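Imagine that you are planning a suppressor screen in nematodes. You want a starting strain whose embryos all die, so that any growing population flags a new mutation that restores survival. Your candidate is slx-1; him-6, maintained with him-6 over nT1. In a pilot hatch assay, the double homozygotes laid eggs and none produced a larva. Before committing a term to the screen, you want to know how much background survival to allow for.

A hatch rate can depend on the balancer carried by the mothers' parents, even when the mothers themselves have none. For this genotype, and for mus-81; him-6, the nT1 route gives essentially nothing, while the hT2 route leaves about 15–20% alive. A larger pilot from the same stock would only make you more confident of a doubtful zero, and you might later mistake ordinary survivors for suppressors.

So measure the baseline afresh. Keep him-6 homozygous and place slx-1 over GFP-marked hT2. Take non-green L4 daughters of green mothers, and calculate the proportion of their eggs that hatch. Stay with that first generation, because later values wander. On separate plates, let the doubles breed for several generations and genotype what grows. Then repeat with another slx-1 allele, in case your stock already hides a suppressor.

Do run those checks, because the mechanism is unknown, genetic background may contribute, and hT2 is not guaranteed to be neutral. If the lines persist, growth alone cannot identify a suppressor, and your screen needs a different readout.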